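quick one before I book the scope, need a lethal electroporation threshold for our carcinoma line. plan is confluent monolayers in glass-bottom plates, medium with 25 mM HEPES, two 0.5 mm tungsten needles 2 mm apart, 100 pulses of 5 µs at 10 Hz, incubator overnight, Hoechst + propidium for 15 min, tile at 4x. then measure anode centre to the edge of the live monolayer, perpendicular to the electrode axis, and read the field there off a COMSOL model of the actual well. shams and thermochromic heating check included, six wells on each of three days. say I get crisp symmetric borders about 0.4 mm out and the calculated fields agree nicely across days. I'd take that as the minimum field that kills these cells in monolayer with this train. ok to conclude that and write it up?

Cells just outside the lethal zone reseal after pulsing and find themselves at the edge of a wound in a confluent sheet. They then have all night in warm medium to spread and crawl inward as their dead neighbours detach. At a rough speed of 10 to 20 µm per hour, the edge could advance 0.15 to 0.3 mm in sixteen hours, though findings on such shrinkage after electroporation differ between laboratories. Hoechst and propidium would show where living cells stand the next morning, which need not be where they were pulsed.

That distance is large beside a 0.4 mm radius, particularly as the needle itself accounts for 0.25 mm. The field falls steeply near the electrode, so if the original border lay at 0.6 mm, reading it at 0.4 mm would overestimate the threshold by roughly 50%. Crisp, symmetric borders and agreement across days offer little reassurance, because a sheet can close evenly and reproducibly. Shams reveal needle damage, but do not show how far cells moved into a pulsed lesion.

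Anodic acid and tungsten products could also kill nearby cells, but the total pulse time is only 0.5 ms and the medium contains 25 mM HEPES, making this a lesser concern. Heating is checked directly, and modelling the actual well addresses the geometry. Reversibly permeabilised cells should have resealed by morning, so false propidium staining is unlikely. Simply staining immediately would lose that advantage and miss delayed deaths.

I would not yet report this value as the minimum lethal field. I am fairly confident that inward migration poses a material risk of overestimation, although its size depends on the line. Make one change by following pulsed wells with time-lapse imaging from shortly after treatment to the overnight stain, and read the field at the original positions of the innermost cells that ultimately survive. If that edge proves stationary, the overnight measurement can stand.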